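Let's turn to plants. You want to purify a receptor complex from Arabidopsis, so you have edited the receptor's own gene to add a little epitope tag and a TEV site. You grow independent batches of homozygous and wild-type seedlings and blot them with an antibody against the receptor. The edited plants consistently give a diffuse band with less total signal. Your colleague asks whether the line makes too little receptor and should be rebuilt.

Hold on to those seeds. So far you know only that the signal is lower. A tiny tag can smear a band and make a normal amount of protein look deficient, and growing more batches just repeats the bias.

You need to compare the receptors with the tag gone. Make fresh extracts, keeping out SDS, heat and cysteine-alkylating inhibitors so that TEV can work. Halve every extract, wild type included. One half gets protease, and the other gets buffer and the same incubation. Try one part enzyme to fifty parts protein by mass, for an hour at 30°C, at pH 8 with 1 mM DTT. Push the digest until the receptor shows no tag signal and forms one band near wild type.

Now denature, blot all four conditions for the retained portion, and normalize to loading. Your answer is the edited mean over the wild-type mean in the cleaved lanes, with a confidence interval across batches. If it returns to about one, detection misled you. If it stays down, the shortage is probably real.

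We don't know how common this artifact is, so check that TEV spares the wild-type signal, and immunostain some seedlings too.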